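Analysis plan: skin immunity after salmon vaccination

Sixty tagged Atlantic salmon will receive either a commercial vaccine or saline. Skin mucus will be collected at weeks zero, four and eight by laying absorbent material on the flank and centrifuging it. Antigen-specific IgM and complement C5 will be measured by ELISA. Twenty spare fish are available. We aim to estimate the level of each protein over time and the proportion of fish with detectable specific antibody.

Materials will be chosen separately for each protein, because selective retention can hide weak responses even under uniform sampling. We will provisionally use wipes for IgM and gauze for C5, although supporting evidence is limited. Scraped mucus from spare fish, including vaccinated ones, will be split among filters containing each material or no absorbent. After centrifugation, matched aliquots will share a plate. Recovery will equal 100 × absorbent concentration / control concentration. We will require high, consistent recovery across weak and strong samples, and adopt one material only if it passes for both proteins.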